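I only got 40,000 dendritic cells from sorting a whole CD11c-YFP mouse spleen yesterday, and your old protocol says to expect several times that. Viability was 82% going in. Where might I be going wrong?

My best bet is poor release from the tissue, since a spleen holds roughly a million cDCs. Count cells and measure the YFP-bright, MHCII-positive fraction before sorting: few DCs implicates preparation or gating, while plenty implicates the sort.

1. Mashing alone leaves DCs behind. Digest with 1 mg/ml collagenase D plus DNase I for 25 minutes at 37°C, then add 5 mM EDTA and keep cold.
2. Tight gates exclude large or dimmer DCs. Backgate using CD11c antibody.
3. Sorter conflicts discard rare cells. If efficiency is below 80%, slow down or enrich with CD11c beads.
4. Cells stick to collection tubes. Use serum-coated polypropylene containing medium, and count before spinning.

Your 82% viability can't explain the gap alone, but check it within the DC gate.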